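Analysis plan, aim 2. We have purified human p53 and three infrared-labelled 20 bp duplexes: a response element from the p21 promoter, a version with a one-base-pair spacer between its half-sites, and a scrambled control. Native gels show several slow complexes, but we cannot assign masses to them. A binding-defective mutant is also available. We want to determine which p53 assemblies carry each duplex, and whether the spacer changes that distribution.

Size and DNA content will be read from one SDS gel after mild fixation. Glutaraldehyde reacts poorly with duplex DNA, yet short duplexes stay with fixed p53 during cold electrophoresis. Protein staining alone would be insufficient, because ladders also form without DNA.

We will incubate 2 µg protein with 200 ng duplex in 50 µl for 15 minutes at 25°C, then fix with fresh 0.025% glutaraldehyde for 20 minutes. Samples will receive SDS buffer and run unheated on a 4–12% MOPS gel at 150 V and 4°C for about 3.5 hours. We will scan the dye, stain the protein and overlay the images.

The primary outcome will be R, the dye signal at the double tetramer divided by that at the single tetramer (about 260 kDa). Since nonspecific DNA also labels single tetramers, specificity will rest on higher bands and two-colour competition. Controls will be protein alone and the mutant, which should oligomerize without dye.

The retained fraction is unknown, so we will not calculate affinities. Assignments will be checked against native gels.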